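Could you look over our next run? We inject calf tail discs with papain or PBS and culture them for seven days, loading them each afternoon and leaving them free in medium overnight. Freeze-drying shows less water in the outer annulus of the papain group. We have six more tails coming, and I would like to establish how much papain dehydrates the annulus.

A gap like yours arises when treated tissue loses water, when controls gain it, or both. Stripped of surrounding tissue, control outer annulus can swell in medium while papain-treated annulus stays near its fresh value. Two cultured groups cannot tell you which moved.

Randomize each new tail's discs among day 0, PBS and papain, and sample the day 0 discs at dissection. Wash everything identically and harvest the cultured groups together after overnight recovery. Weigh about 50 mg of each region immediately, dry to constant mass, and compute 100 × (wet − dry)/wet. Estimate all three pairwise differences per region, accounting for animal, with multiplicity-adjusted intervals.

Claim dehydration only if papain falls below day 0. If PBS rises and the papain minus day 0 interval fits within a preset margin, report that papain discs lacked culture-associated swelling, without implying protection. If PBS rises and papain falls, report both.

Evidence for this swelling is limited and other labs' findings are mixed, so check your system with a fresh-versus-PBS pilot first.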